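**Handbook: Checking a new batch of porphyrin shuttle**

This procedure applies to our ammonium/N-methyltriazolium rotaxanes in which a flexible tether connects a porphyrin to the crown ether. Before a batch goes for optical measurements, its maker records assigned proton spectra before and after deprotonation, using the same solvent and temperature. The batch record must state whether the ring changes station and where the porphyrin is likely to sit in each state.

1. **Write down an expected N–CH₃ change of about +0.6 ppm, meaning downfield.** The upfield change familiar from plain crowns would lead you to reject a good batch. Here the protonated dication is probably the more compact state, with its porphyrin shielding the unoccupied triazolium. The arriving crown disturbs this arrangement and does not fully replace the lost shielding.

2. **List the contacts that folding allows in each state.** An extended drawing hides them. Long alkyl spacers can double back, and short tethers can turn.

3. **Pass or fail the switching on other protons.** Expect roughly +1.5 ppm for the triazolium C–H, +0.7 ppm for the methylene next to it, and −1.2 ppm for the methylenes on either side of the ammonium. Together these locate the ring without depending on the methyl.

4. **Run a porphyrin-free reference.** If its methyl moves upfield, the reversal is tied to the pendant. Note any changes of 0.1–0.4 ppm remote from the stations in your batch, because these also point to folding.

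5. **Sample both states when the geometry matters.** Repeat the conformer search, for example with CREST and GFN-xTB, because a single run can miss shapes. Use solvent-accessible surface area and zinc contacts to identify closed, half-open and open families, and keep all three.

6. **Compare free energies.** Use G = E(gas, DFT) + G(thermal) + ΔG(solvation), because electronic energy alone can misorder flexible conformers. Take populations as proportional to exp(−ΔG/RT), and confirm that the main conformers explain the unusual shifts.

7. **Record ring position and porphyrin position separately.** Moving the crown onto the triazolium may take the porphyrin farther from a quencher beside that station, reversing the intended optical response.

8. **Describe the fold as probable.** Its support is mostly computational, and the sign of the methyl change is better established than its size. Test other aromatic pendants before applying this expectation to them.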